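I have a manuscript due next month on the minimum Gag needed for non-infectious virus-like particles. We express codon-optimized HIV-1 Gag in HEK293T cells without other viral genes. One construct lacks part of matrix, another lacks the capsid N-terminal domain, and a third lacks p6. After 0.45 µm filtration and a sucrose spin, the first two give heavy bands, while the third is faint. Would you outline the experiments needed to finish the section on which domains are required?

Most people would begin by quantifying replicate blots and declaring the two well-released deletions harmless. However, a mutant can reproducibly give a heavy band, even on a Coomassie gel, without making any recognizable particles. Aggregated Gag on membrane debris is the likely source, though that is unproven. Book electron microscopy now, because your conclusion depends on it.

1. Transfect all three mutants, full-length Gag and empty vector in parallel, and repeat on separate days. Published proviral results cannot replace these controls.

2. At about 48 hours, collect medium and lysates, and fix producer cells for thin sectioning.

3. Blot pellets and lysates with the same antibody, choosing an epitope that every construct retains. Report release of pelletable Gag as 100 × (mutant pellet/lysate) / (full-length pellet/lysate).

4. Image every construct, especially the two with heavy bands. Search the cell surface, the interior and the space between cells. Confirm that full-length Gag gives dense spherical shells near 100 nm in diameter.

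5. Pair the images with the blots. A band plus spherical buds and free particles supports assembly, whereas a band plus only broad, dense patches suggests an assembly defect. A faint band points to a scission problem if particles are tethered, a targeting problem if they are intracellular, or early assembly failure if expressed Gag forms nothing visible.

6. Resolve disagreements by imaging the pellet, since sections may miss scarce or irregular particles. Neither protease protection nor dependence on myristoylation will decide the matter, because vesicles carrying Gag could show both.

If a deletion yields only aberrant structures, say that the domain is needed for recognizable particles in this system. Avoid claiming essential contacts, since the protein might simply misfold. Evidence for misleading bands is qualitative and limited to one deletion in one cell line, so let your own images decide each case. Describe any construct still unimaged at submission as having undetermined particle formation.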